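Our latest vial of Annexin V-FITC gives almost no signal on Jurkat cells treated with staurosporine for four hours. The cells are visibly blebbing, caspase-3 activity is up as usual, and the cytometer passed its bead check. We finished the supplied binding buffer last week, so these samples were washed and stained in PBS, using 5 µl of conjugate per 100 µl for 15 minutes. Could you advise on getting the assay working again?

The PBS is almost certainly the problem. Annexin V needs calcium to bind phosphatidylserine, and ordinary PBS has none. Your blebbing and caspase activity show that the staurosporine is working.

Make binding buffer with 10 mM HEPES, 140 mM NaCl and 2.5 mM CaCl2, adjusted to pH 7.4, then filter it and store it at 4 °C. Don't just add calcium to PBS, because calcium phosphate will precipitate. For the repeat:

- Wash the cells once in cold PBS and once in binding buffer, then resuspend in binding buffer at about a million per ml.
- Add 5 µl of conjugate to 100 µl of cells, plus PI at about 1 µg/ml, and leave for 15 minutes at room temperature in the dark.
- Add 400 µl of binding buffer and read within an hour, without washing. Binding is reversible, so even a final dilution in PBS can cost you signal.
- Include untreated cells, an unstained tube and single stains for compensation.

To confirm the cause, split one treated sample and stain half in each buffer. The binding buffer tube should show a clear Annexin-positive, PI-negative population. Also stain some cells heated at 55 to 60 °C for ten minutes, which should be strongly positive for both dyes in binding buffer and give you a check independent of the drug.

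If the heated cells take up PI but have no FITC signal, check that the calcium went in, that no EDTA was carried over, and that your FITC voltage and compensation match a previous good run. After that, suspect the vial, particularly if it was frozen or left in the light, and compare it with a borrowed one before requesting a replacement. If the heated cells stain but the treated ones don't, widen your scatter gate, since apoptotic Jurkats shrink and are easily excluded as debris.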